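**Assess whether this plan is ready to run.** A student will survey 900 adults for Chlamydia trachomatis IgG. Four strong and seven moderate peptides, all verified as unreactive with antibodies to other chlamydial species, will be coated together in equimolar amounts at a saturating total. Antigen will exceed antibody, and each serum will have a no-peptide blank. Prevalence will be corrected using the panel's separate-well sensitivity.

**Model answer.** Cross-reaction with C. pneumoniae is the obvious concern, but the peptides' verified specificity answers it.

The weakness is that figures obtained without competitors are being applied where a resource is shared, and newcomers can deprive whatever was already working. Thus an extra active receptor can reduce signalling in a fly wing, probably by taking a partner from the resident receptor.

Here seven moderate peptides take most of the surface from four strong ones. Sensitivity may be lower than assumed, which would understate prevalence.

The plan is therefore not ready. Even with excess antigen, a mixed well typically falls short of the serum's best peptide, probably because antibodies left holding by one arm wash away. Moderate peptides tolerate this worst. Because outcomes vary between labs, especially for small mixtures, the student should pilot the four strong peptides together, the full mixture and separate wells on the same sera, including weak reactors. Each mixture needs its own cutoff. A moderate peptide stays only if it gains more positives than it loses at matched specificity, and the final sensitivity must come from independent sera.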